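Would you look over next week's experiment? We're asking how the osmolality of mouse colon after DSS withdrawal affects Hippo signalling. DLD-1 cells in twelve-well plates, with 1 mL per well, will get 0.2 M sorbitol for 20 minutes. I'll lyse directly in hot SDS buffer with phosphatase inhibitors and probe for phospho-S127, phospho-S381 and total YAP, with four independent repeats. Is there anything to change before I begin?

Most people would first ask about losing phosphates during harvest, but your hot lysis and inhibitors cover that. I'm more interested in how closely the imposed stress matches the real one. Where two pathways pull against each other, a fairly small overshoot can tip the balance, and being in the right order of magnitude is no protection.

Early in regeneration, colonic contents run about 100 mOsm/kg above baseline. You would add twice that, enough to activate LATS and increase YAP phosphorylation. Your repeats could agree beautifully that Hippo signalling goes up, even if the tissue's own dose turns it down.

Halving the sorbitol can flip the result. Twenty minutes at 0.1 M can leave YAP less phosphorylated and its target genes more active, because OXSR1 holds back the Hippo kinases through RhoB and F-actin. Make that your main condition by adding 111 µL of 1 M sorbitol in medium to each 1 mL well, with the same volume of plain medium for controls.

The support comes from a few transformed lines, and experience elsewhere is uneven, so establish what DLD-1 does. Include 0, 0.05, 0.1, 0.2 and 0.4 M on the first plate, all equally confluent. The last should raise phosphorylation. If both sites fall relative to total YAP at 0.1 M, confirm activation with CTGF and CYR61 transcripts and complete your repeats there.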